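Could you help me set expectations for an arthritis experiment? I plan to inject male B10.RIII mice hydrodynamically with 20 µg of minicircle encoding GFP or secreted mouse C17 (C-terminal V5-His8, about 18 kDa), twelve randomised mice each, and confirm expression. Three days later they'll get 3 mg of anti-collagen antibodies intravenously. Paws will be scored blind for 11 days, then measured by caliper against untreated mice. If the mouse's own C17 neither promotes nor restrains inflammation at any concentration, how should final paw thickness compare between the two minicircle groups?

Let's start with what both groups share. Each gets a hydrodynamic injection, the same mass of DNA and the same antibody dose. The antibodies bind cartilage and recruit complement and Fc receptor-bearing cells, so we expect swelling within several days. The injection briefly injures the liver, but that is largely settling by day three and applies to both groups. If C17 is inert at every concentration, making more of it gives us no reason for the groups to separate.

We should still ask whether the tagged protein could do something native C17 doesn't. V5-His8 is foreign, and on a secreted protein it could elicit antibodies and form immune complexes that compete for complement or Fc receptors. To change paw thickness, though, that would have to interfere substantially with 3 mg of arthritogenic antibody, and do so early. An anti-tag IgG response would take roughly a week or more to build, by which time disease should be under way. A small protein carrying one short tag is also poor at forming large complexes, so we wouldn't expect much effect.

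Then we have the control. GFP is foreign and stays inside hepatocytes, so it doesn't match the secretory load and could attract a T cell response. That might shorten GFP expression or cause mild liver inflammation, but it would take a substantial systemic change to alter this directly induced joint disease within 11 days. That also seems unlikely.

So we should expect about the same final paw thickness in the C17 and GFP groups, with both thicker than untreated mice, provided the cocktail induces arthritis as intended. Their score curves should also overlap within ordinary scatter. Confirmed C17 expression alongside equally swollen paws is just what your assumption predicts.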